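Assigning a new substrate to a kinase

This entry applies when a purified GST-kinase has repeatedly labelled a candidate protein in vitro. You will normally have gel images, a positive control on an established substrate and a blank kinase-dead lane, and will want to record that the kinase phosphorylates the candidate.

1. Withhold the assignment for now, because a fusion preparation can pass these controls yet label substrates that untagged kinase does not.
2. Cleave half the preparation and remove GST and protease. Mock-treat the other half to control for handling.
3. Assay both halves on both substrates at matched molarity in the linear range, so that signals are comparable.
4. Divide candidate signal by established-substrate signal after background subtraction, to distinguish altered specificity from lost activity.
5. Credit the kinase if the ratios agree. If only candidate labelling disappears, report dependence on the tagged preparation.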